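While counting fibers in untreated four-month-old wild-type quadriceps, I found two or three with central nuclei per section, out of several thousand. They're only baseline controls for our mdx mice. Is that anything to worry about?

No, that's normal. Two or three out of several thousand is about 0.1% or less, and healthy adult mouse muscle commonly has up to a percent or so, probably reflecting occasional repair after everyday wear. Your mdx quadriceps at the same age should have central nuclei in well over half of the fibers, so the comparison will be clear.

Keep the animals as controls and report the value you measured. Score both groups at the same mid-belly level and stay away from tendon insertions, where internal nuclei are more common even in healthy muscle.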